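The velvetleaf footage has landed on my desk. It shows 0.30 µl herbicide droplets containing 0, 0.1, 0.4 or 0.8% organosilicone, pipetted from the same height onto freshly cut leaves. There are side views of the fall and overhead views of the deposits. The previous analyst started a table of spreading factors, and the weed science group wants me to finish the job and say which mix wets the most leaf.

Above all, I need to measure wetted area directly and rank on that. Volume and height already match, so I'll outline each deposit at one time point after they have all settled.

The existing table divides by imaged diameter, D₀, which counts any trapped air as liquid. Pipetted droplets may hold bubbles more often as organosilicone increases. A half-air droplet loses about a fifth of its score for the same footprint, which could reverse my order however small the error bars look.

My reference should be Dₗ = (6V/π)^(1/3), or 0.831 mm for this dose. If the group wants a ratio, I'll convert area A to √(4A/π)/Dₗ.

The bubble evidence is only qualitative, so I'll inspect the falling droplets and flag those exceeding Dₗ by more than the scatter at 0%. If large ones look clear, I'll have a batch weighed. I'll also rerank without bubbly droplets, which can burst and wet extra leaf. My report will show the gain from each increase in adjuvant, without promising better weed control.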